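Iodine coupling is meant to join a thiourea to an amine, making a guanidine. With secondary amines, however, a base added to assist, tetramethylpiperidine, takes some of the reactive intermediate for itself, leaving less to become product.

Cell biologists meet a comparable shortfall when they engineer cells to make more cystine transporter. Uptake tends to lag behind protein abundance, probably because other transporters claim a partner that it needs. Performance, in both accounts, depends on who else draws on the supply.

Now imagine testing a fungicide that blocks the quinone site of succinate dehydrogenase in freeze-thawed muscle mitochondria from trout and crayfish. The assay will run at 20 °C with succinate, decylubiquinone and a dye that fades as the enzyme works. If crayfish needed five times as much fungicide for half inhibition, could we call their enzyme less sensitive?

Here the contested supply is a binding pocket, and decylubiquinone can take it from the fungicide. Both species may therefore look too tolerant. If the reagent competes better in crayfish, that alone might produce the gap.

For these animals this is a suspicion, to be tested by leaving quinone out. Match the samples for uninhibited enzyme activity and follow succinate-driven cytochrome c reduction at 550 nm, which uses the membranes' own quinone. Adding back 80 µM decylubiquinone should lessen percent inhibition. Since the new readout also requires respiratory complex III, repeat with 20 mM glycerol-3-phosphate, provided both tissues oxidize it. That route skips succinate dehydrogenase, and should need far more fungicide before any surviving gap is credited to that enzyme.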